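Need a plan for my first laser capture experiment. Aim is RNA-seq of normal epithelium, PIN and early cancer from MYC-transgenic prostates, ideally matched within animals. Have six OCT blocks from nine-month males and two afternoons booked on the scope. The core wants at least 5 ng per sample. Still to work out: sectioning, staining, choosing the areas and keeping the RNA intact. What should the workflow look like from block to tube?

Use the first afternoon as a pilot on one block and the second for collection. Eighteen samples is a lot for one session, so prioritise complete sets from three or four mice.

1. Check each block beforehand by extracting RNA from a couple of sections. Aim for a RIN of 7 or above.
2. Map targets on H&E guides, ideally with a pathologist and adjacent stains for SMA and keratin 5 or p63. Require stromal invasion and absent basal cells for definite cancer, since cribriform PIN can lose nearly all its SMA. Label small stromal buds separately as apparent microinvasion, and expect their nuclei to look blander than PIN. Stay within one lobe, since lobes differ in expression. Normal glands may be scarce or already express MYC, and Lo-Myc mice may lack cancer at nine months.
3. Cut 8 to 10 µm sections at about -20°C with a fresh blade, onto membrane slides suited to your scope. Start with six to eight per block, with guides in between. Store at -80°C, use within a week and carry on dry ice.
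4. Stain one slide at a time in cold, RNase-free solutions. Fix in 70% ethanol for 30 seconds, dip briefly in water or 50% ethanol to clear OCT, then apply 1% alcoholic cresyl violet for 20 to 30 seconds. Dehydrate through 70%, 95% and two changes of 100% ethanol, and air dry for two minutes.
5. Capture within about 30 minutes per slide, photographing before and after. Start with 1 to 2 mm² per sample, pooled across sections, and adjust from the pilot yield. Vary the collection order between mice.
6. Check that the pieces reached the cap, lyse immediately in your kit's buffer, spin down and freeze.
7. Extract with PicoPure or RNeasy Micro, including DNase, and elute in 12 to 14 µl. Process each mouse's samples together, then check yield and DV200 on a Bioanalyzer Pico chip.

Cancer will probably limit your yield, so ask the core now about a picogram-input, random-primed library kit for all samples. It tolerates partial degradation and avoids pooling mice, which would lose your matching.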